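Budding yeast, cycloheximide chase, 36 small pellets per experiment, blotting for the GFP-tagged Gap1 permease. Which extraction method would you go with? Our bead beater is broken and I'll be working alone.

I'd use NaOH lysis followed by TCA precipitation, which needs no beads and works well for Gap1.

1. Collect 1 to 2 OD600 units per time point into cold 10 mM azide, spin, remove the supernatant and freeze.
2. Resuspend in 500 µL cold water, add 50 µL of 1.85 M NaOH and leave on ice for 10 minutes.
3. Add 50 µL of 50% TCA, ice for 10 minutes and spin for 5 minutes at full speed.
4. Remove all liquid and dissolve in 50 to 100 µL of two parts 2× reducing sample buffer to one part 1 M Tris base. Add more Tris if yellow.
5. Warm at 37°C for 15 minutes, since boiling aggregates Gap1.

Work in batches of 12, keeping time courses together. Retain the blot's 27 kDa region, where free GFP reports vacuolar delivery.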